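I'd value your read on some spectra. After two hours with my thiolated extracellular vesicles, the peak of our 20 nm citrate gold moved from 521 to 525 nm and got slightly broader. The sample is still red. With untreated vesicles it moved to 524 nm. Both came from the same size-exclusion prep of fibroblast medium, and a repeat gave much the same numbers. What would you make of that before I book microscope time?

Your gold has probably picked up a protein coat. A 3 to 4 nm shift with a red sample fits adsorption without much aggregation, and the extra 1 nm is too small to demonstrate thiol binding. Sparse attachment would look similar, though, so I'd do these checks before booking:

- Add gold to the vesicle-free filtrate from a rinsed 100 kDa filter. A similar shift means soluble material could explain your spectra.
- Float both samples through iodixanol alongside gold alone. Colour rising with the vesicles supports attachment, although heavily loaded ones may sink.
- Confirm thiolation with a fluorescent maleimide after removing free reagent.

Book if more gold follows the thiolated vesicles. Otherwise, repurify to remove competing protein, thiolate afresh and add the gold straight after desalting.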